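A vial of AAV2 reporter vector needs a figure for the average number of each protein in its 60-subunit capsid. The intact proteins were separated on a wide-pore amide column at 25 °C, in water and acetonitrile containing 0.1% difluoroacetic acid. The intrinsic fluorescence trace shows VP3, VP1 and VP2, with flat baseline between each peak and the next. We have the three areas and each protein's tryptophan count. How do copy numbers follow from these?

Fluorescence arises mainly from tryptophan, so a protein with n copies and W tryptophans gives an area A ≈ knW, where k is a shared constant. This requires each peak to contain one protein. Near 60 °C, weakened retention can make VP1 overlap VP2, roughly halving their apparent ratio. Here the column ran at 25 °C and the peaks are fully separated, so ordinary integration holds.

Rearranging gives n ≈ A/(kW). Because copies total 60, k ≈ Σ(A/W)/60. Therefore nᵢ ≈ 60 × (Aᵢ/Wᵢ) / Σ(Aⱼ/Wⱼ). Insert the existing areas and report the results as estimates.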